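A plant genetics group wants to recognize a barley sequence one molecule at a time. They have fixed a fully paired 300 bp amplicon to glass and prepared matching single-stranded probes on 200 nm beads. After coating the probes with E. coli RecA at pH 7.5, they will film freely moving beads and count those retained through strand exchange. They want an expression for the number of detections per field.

Each detection requires three successive events. First, a bead lingers beyond free diffusion, meaning over 200 ms. Call the number of these encounters N. Next, a fraction e survives washing. Finally, a fraction p of the survivors moves like a full-duplex standard. Detections therefore equal N × e × p.

For short, fully paired targets at pH 7.5, e is nearly zero, so raising N accomplishes little. At pH 6.5, e reaches only about 0.05.

To raise it further, give the filament exposed bases to pair with. Anneal a shorter outgoing strand to the middle of the 5′-anchored strand, leaving 35–40 probe-complementary nucleotides bare at each end. Gel-purify this hybrid, since unpaired anchor strands could add false captures. Now e should be roughly 0.1–0.2.

Taking e = 0.15 and p = 0.65 gives about N/10 detections, so D detections require about 10D/N fields. These values have narrow support, so measure them for the barley target, alongside a no-RecA control expected near 1%. Recognition may now begin by annealing at the tails, so it does not demonstrate initiation within intact duplex.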